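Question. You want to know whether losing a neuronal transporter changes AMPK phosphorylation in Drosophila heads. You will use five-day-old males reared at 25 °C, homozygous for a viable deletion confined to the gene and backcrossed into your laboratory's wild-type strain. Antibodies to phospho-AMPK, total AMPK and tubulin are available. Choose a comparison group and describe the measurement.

Model answer. Removing a gene's function calls for asking what else the method introduces, since a tool can have effects regardless of its target. With neuronal RNAi, even a hairpin that matches no fly gene can double or triple head phospho-AMPK. Knockdowns must therefore be compared with driven non-targeting hairpins.

That artifact depends on expressing a hairpin, and these flies lose the transporter by deletion. The ordinary comparison, with the wild-type strain used for backcrossing, is correct. Rear both genotypes together and collect several independent batches of age-matched male heads. Run them on the same gels, probe with all three antibodies, and report the mutant-to-wild-type ratio of normalized phospho-AMPK with its confidence interval.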